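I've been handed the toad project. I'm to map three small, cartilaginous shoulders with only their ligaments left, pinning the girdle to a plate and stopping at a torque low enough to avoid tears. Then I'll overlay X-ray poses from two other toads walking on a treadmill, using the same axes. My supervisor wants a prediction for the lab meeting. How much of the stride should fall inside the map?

My instinct says all of it, since stripping muscle frees a joint. But I'd be predicting what living individuals do from the furthest I dare move a few others. A boundary drawn like that reflects the sample and the tester as well as the anatomy, and it can sit inside the true one.

With three shoulders, even an unbiased fourth has a one-in-four chance of setting a new maximum in a given direction. My low torque and pinned girdle might cost more range. If I predict complete containment, I'll be tempted to dismiss real poses as faulty.

Salamander hips give me reason for caution: walking can outrun cadaver extension by about 20°, and the cadavers can span over 40°. That evidence is slight and unexplained, and gives me no size or direction for toads.

So I'll predict overlap, with some real poses possibly outside. I'll list each shoulder's endpoints, note stopping torques near any stray pose, and compare its distance from the nearest sampled pose with the differences among shoulders. A well-tracked living pose stands, whatever my map says.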